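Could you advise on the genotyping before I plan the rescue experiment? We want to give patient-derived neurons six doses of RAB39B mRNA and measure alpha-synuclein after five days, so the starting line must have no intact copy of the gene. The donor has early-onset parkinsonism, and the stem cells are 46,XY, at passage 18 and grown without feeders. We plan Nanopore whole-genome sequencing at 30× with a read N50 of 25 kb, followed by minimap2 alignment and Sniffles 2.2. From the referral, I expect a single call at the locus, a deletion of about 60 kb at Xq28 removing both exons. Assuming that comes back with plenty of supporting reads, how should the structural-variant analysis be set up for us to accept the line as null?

I start with what a deletion call establishes: reads join two positions that lie about 60 kb apart in the reference. Your experiment needs something slightly stronger, that no intact RAB39B remains anywhere in the cells.

Could there be a second allele? The line is 46,XY, so I expect one X, and neither heterozygosity nor X inactivation is an issue. Could a shortened gene still function? Losing both exons removes the whole coding sequence. Are the reads too short? They only need to cross the junction with good anchors, and 25 kb is ample for that. The single X should receive half of 30×, or about 15×, which is adequate.

Could the missing segment have moved elsewhere? Xq28 contains segmental duplications, so a complex rearrangement or misalignment is conceivable. A relocated copy could leave a perfectly real deletion junction, and plenty of supporting reads would not exclude it. I would expect additional breakpoint calls, but those might be filtered out in repeats. However, reads from any retained copy should still align to the gene's unique sequence, so the same data can settle this.

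Could the culture be mixed? Without feeders there is no mouse DNA to confuse matters, and an inherited deletion should be present in every cell. A substantial intact population would also leave reads over the exons, although 15× cannot exclude a rare one. Nothing in your description suggests such a mixture.

I would therefore use minimap2 with the map-ont preset against the whole of GRCh38, then Sniffles 2.2 in ordinary germline mode with the reference and tandem-repeat annotation supplied. A hemizygous deletion will probably be reported as 1/1. My one precaution is to inspect depth across the gene, including supplementary and low-mapping-quality alignments, and accept the line as null only if both exons lack credible reads while the flanks have normal X coverage. I expect that result with high confidence, and would then proceed to the rescue.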